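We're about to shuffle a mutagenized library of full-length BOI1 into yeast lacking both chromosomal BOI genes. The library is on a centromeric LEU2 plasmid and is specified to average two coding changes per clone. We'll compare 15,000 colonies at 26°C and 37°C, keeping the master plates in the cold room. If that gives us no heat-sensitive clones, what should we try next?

Most people would blame too little mutagenesis, but two coding changes per clone is ample for a screen of this size.

I would question the single high test temperature. It finds every conditional defect only if more heat always means less function. Cells actively adapt to heat, and adaptation can open a zone of recovery above a zone of failure.

With Boi1, the adaptation may be the rise in PI(4,5)P2 at 37°C, giving a weakened PH domain more lipid to hold. Extra Mss4, the kinase that makes this lipid, partly rescues mutants, which is suggestive but not proof. A blank screen could thus persuade you to abandon a library that contains just what you want, and 39°C cannot be counted on to reveal it.

Go down two degrees, because full-length boi1 mutants can fail at 35°C while growing at 37°C. Copy the same masters to 26°C and a measured 35°C, or better still, include that plate from the start. Score at two days, expect only a few hits, and retest them by serial dilution across the range. Rebuild the mutations on the same kind of plasmid, as integration has not yielded these alleles.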